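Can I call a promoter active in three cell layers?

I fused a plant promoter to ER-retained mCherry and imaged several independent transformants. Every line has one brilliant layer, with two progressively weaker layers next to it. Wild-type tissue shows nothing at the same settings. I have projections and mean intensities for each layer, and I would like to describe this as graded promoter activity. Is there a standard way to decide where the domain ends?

Best answer: Decide by where the fluorescence sits inside each cell. ER-targeted constructs can also produce free mCherry, which at about 27 kDa passes readily through plasmodesmata. Every transformant would share that behavior, and your wild type controls only for autofluorescence.

Replace the projections with thin confocal sections through the dim nuclei, using high magnification and an exposure suited to those cells. Then score each layer separately. A network with a ring around a dark nucleus indicates expression, unless the protein was inherited through division. Filled nuclei and cytoplasm indicate free protein, and a decline in that signal with distance points to movement. Haze that ignores cell outlines suggests optical spillover.

Draw your boundary around the cells with clear ER signal. Describe those with only free signal as probable recipients in which weak expression remains possible. The mobile fraction has not been quantified, so no intensity cutoff will do this for you.

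To confirm, drive ER-targeted CFP from the same promoter. A halo that vanishes at comparable sensitivity was probably an artifact.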